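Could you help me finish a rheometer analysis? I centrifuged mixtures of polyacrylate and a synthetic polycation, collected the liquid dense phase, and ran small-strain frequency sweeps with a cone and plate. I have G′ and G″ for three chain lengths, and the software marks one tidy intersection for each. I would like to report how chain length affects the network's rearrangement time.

That software marker gives the relaxation time exactly only for one Maxwell mode, and coacervates often have two, whatever the instrument. Above a fast-to-slow viscosity ratio of about 0.25, its reciprocal mostly reflects quick conformational motion, potentially shortening your times severalfold and scrambling the trend.

Export both moduli and fit them together as the real and imaginary parts of G* = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁). Use rad/s, keep the viscosities η and times τ nonnegative, and require τ₀ < τ₁. Then plot τ₁, with its uncertainty, against chain length.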